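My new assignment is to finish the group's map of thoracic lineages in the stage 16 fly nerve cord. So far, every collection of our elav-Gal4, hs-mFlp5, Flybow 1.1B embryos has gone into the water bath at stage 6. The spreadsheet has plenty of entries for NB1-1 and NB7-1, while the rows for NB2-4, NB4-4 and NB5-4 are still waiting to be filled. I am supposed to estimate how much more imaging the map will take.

Those empty rows all belong to neuroblasts that delaminate late, so I should change the shock time before budgeting more imaging. A stage 6 pulse would cover everything if neuroblasts inherited a switched color from the neuroectoderm. Instead, they seem to recombine after delaminating, frequently with one division already behind them.

I will add a separate batch whose only shock falls at stage 11, about 6–7 hours after laying at 25°C. It will get 28 minutes at 37°C to start with, then 20 hours at 14.5°C and 2 hours at 25°C before live imaging. Batches shocked at stages 5–8 remain my source for early lineages, which have already made several progeny by stage 11.

Even the filled rows need a caution, since NB1-1 clones may never include aCC and pCC. I will check them against dye-labeled references and record the absences.

These windows are workable but not proven best, and NB5-5 may elude both. I will score each batch separately and move the pulse toward the delamination time of anything still rare.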